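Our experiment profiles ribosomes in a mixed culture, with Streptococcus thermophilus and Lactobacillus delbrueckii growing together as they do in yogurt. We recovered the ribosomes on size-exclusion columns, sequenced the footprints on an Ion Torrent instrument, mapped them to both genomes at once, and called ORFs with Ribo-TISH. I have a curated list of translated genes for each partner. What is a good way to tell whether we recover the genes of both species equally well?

Bacterial footprints often lead Ribo-TISH to call short fragments within genes, and every in-frame fragment ends where its parent gene ends. Coculture and a different sequencer give no reason to expect otherwise. Counting shared stops or any overlap could make both partners look well recovered when neither is.

Split the curated coding regions by species, and run this for each:

`for f in 0.01 0.7 0.9; do bedtools intersect -u -s -f $f -r -a species.bed -b predicted.bed | wc -l; done`

Divide each count by that species' number of curated genes, and report all six fractions. The first threshold asks whether anything was called at a locus. The second requires a gene and one call to share 70% of their respective lengths, and should carry your comparison. The third asks for nearly complete ORFs.

A large gap between the first two points to truncation, although overlapping neighbors can contribute, so examine those loci in a browser. If fragments dominate, try a bacterial caller such as REPARATION and score it identically. The size of the effect in your design has to be measured, and 70% is a convention, so check that your conclusion also holds at 90%.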